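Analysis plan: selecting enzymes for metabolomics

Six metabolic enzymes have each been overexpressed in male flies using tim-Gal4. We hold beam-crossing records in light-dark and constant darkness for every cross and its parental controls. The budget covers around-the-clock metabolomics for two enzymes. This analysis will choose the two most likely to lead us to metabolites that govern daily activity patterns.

Selection will depend on how each enzyme compares with unrelated proteins. Ranking against parental controls could spend the budget on an artifact, because those flies make no driven protein, and tim-Gal4 expression of even a reporter can change day/night activity. Normal period and rhythm strength offer no protection.

1. Before selecting, we will rerun the candidates with tim>lacZ, tim>luciferase and all outcrossed parental lines, matching background, copy number and, where feasible, vector and landing site. About 32 males per genotype will be recorded together for five light-dark days and at least four dark days.
2. We will compute (D − N)/(D + N) per fly and lighting regime, also examining the day mean, D, and night mean, N, individually.
3. Comparing reporters with their parents will establish the artifact's size and direction.
4. An enzyme will qualify only if it consistently differs from both reporters and its parents by ANOVA with Tukey's test, beyond any differences among UAS-only lines.
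5. Because the metabolomics presumes catalysis, qualifiers must also differ from a catalytic mutant at comparable protein levels.

If none qualifies, we will postpone metabolomics.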